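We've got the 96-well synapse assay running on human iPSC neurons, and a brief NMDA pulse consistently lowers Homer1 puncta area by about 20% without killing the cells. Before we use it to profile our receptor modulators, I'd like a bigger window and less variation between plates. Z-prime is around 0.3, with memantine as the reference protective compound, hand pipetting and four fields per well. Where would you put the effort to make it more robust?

I'd put the effort into variance first, especially sampling and liquid handling. With a 20% window, a Z-prime of 0.3 means your two control SDs sum to about 4.7 percentage points. Getting that to 3.3 gives you 0.5 without a harsher insult.

1. Image more fields. Try 9 to 16 per well, with a short z-stack. Reanalyze that plate using increasing numbers of fields: if the well-to-well SD keeps falling, sampling is limiting, and if it plateaus early, look to pipetting or plating.

2. Standardize the pulse. Use a 96-channel head if you can borrow one, since timing errors matter with brief exposures. Otherwise, add and wash in the same timed column order. Use warm solutions, never drain the wells, and stop the pulse with an antagonist such as 100 µM D-APV.

3. Tighten the cultures. Fill the outer wells with buffer, remix cells during seeding, and let plates settle for 20 minutes before incubation. Keep the differentiation lot, age and time since feeding consistent.

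4. Reanalyze existing images. Compare area with puncta count and integrated intensity per MAP2 length, then lock the best analysis and test it on fresh plates.

5. Then widen the window. Run a small matrix of NMDA concentration, pulse length and recovery time, trying half and double your current values, in low magnesium with fixed glycine. Choose a condition near 80% of the maximal effect, with intact dendrites and next-day viability, since a saturating challenge hides modest protection.

6. Check the reference. Memantine's block is voltage dependent and may be incomplete, so compare it with 10 µM MK-801. If that protects better, use it for Z-prime and keep memantine as a benchmark.

Normalize each plate to at least eight wells of each control, spread across it, and validate on three separate days. If you plateau around 0.4, triplicate concentration-response curves should still serve well for profiling.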